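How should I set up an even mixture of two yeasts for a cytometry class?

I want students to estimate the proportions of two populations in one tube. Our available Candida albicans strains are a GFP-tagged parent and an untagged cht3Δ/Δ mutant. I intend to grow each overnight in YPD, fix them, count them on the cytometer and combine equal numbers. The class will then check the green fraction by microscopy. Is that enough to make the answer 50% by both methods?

Your two answers will probably disagree. Without Cht3, cells grown in YPD broth remain attached after division, and the cytometer records a whole chain once. Supposing the mutant has three times as many cells per particle as the parent, equal event counts would give a mixture in which only a quarter of the cells are green. Older cultures still cluster, and sonication is unreliable.

Change how you grow them, because the defect is conditional. Put each strain on Winge agar, which is 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). After 24 hours at 30°C, transfer to a fresh plate for another 14 hours at that temperature. Scrape, wash and suspend in PBS, then fix. Don't expand them in broth, even liquid Winge, which can induce filaments.

There is little evidence behind this beyond visual observation, so rehearse before class. Tally cell bodies per particle over a few hundred particles of each strain. Mix once both show mainly singles and budding pairs and their singlet fractions on the cytometer agree.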